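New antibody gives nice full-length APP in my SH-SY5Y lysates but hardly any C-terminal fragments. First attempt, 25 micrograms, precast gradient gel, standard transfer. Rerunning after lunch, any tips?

Most likely the fragments, only about 9 to 12 kDa, are passing through the membrane. Use 0.2 micron nitrocellulose or PVDF, 20% methanol without SDS, and a shorter transfer, around 30 to 45 minutes at 100 V in a cold tank. Check the epitope before you start, though. An N-terminal antibody won't see these fragments, and one against the start of amyloid beta sees C99 but misses the more abundant C83.

They may also be running with the dye front. Use a Tris-Tricine gel, or Bis-Tris with MES buffer, and stop while the 10 kDa marker is well clear of the bottom.

Endogenous fragments are also scarce because gamma-secretase clears them quickly. Load 40 to 50 micrograms, cut the membrane at about 30 kDa, and expose the lower piece separately so full-length APP doesn't set the exposure. Leave the primary on overnight if you can.

To tell loss from low abundance, put a second membrane behind the first and probe both. Fragments on the second mean you should shorten the transfer further.

If you have cells growing, treat a well with 1 to 10 micromolar DAPT tonight as a positive control. A strong fragment band from that lysate means the blot works and your basal levels are probably just low. If even that stays blank, try an established C-terminal antibody, since yours may detect full-length APP well but the fragments poorly, even if they retain its epitope.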